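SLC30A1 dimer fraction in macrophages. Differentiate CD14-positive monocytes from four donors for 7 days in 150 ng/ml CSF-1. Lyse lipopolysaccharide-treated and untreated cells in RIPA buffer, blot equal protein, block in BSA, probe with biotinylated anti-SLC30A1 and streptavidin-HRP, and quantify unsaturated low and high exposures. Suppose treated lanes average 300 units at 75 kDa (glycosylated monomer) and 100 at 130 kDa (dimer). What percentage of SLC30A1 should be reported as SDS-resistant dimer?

The arithmetic gives 100/(300 + 100), or 25%, provided that both bands are SLC30A1 and that its subunits transfer and bind antibody equally in either form. Band identity is the more important assumption.

Biotin-streptavidin detection works cleanly on purified proteins or washed immune complexes, where the only biotin present is the one deliberately attached. Whole macrophage lysate lacks that property. RIPA extracts mitochondrial carboxylases whose covalently bound biotin survives SDS and transfer. Pyruvate carboxylase runs at about 130 kDa, and the alpha subunits of propionyl-CoA and methylcrotonyl-CoA carboxylase run at about 75 kDa. Streptavidin-HRP will therefore produce bands at both assigned positions without any antibody. These bands are commonly strong and could equal or exceed the signal from a low-abundance transporter. BSA blocking does not mask them, and unsaturated exposures only measure the mixture accurately. Subtracting untreated lanes also fails, because it removes basal SLC30A1 and assumes that lipopolysaccharide leaves the carboxylases unchanged.

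The antibody might also cross-react with other macrophage proteins. That would require substantial off-target binding at one of these particular sizes, and nothing given suggests it, whereas the carboxylase bands are expected however specific the antibody is.

No dimer percentage should be reported from this blot, since the 25% may largely reflect the ratio of endogenous biotinylated enzymes. A duplicate blot probed with streptavidin-HRP alone will probably show both bands. The measurement should be repeated with unconjugated anti-SLC30A1 and an HRP-conjugated secondary antibody, with knockdown confirming which bands belong to the transporter. If both remain and depend on SLC30A1, the upper signal divided by their sum gives the apparent SDS-resistant dimer fraction.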